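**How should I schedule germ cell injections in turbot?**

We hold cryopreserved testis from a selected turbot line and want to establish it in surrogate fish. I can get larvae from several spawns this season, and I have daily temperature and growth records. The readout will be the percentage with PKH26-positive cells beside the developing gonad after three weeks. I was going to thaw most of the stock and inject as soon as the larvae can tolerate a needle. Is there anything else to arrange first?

Find the best recipient stage with replaceable cells before thawing that stock. Going early sounds safe immunologically, but the youngest hosts can be poor at taking up germ cells. In Senegalese sole, another flatfish, the stage to use is the onset of metamorphosis, and going well before or after it can cost over half the positives.

For sole, that means about day 10 and 5.2 mm at 22 °C. Don't copy those numbers. The evidence is narrow even for sole, and turbot may peak at a different stage.

Take groups before metamorphosis, at its first signs, late in the process and after it, repeating this across several spawns. Note length, temperature and eye position. Give every group the same labelled preparation and dose, and raise replicate batches with uninjected siblings of each age to reveal natural losses and autofluorescence.

Three weeks after each injection, calculate positives divided by larvae examined, and tabulate survival separately. Multiplying the two gives the yield per injected larva. Spend your selected line on the stage that performs consistently well.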